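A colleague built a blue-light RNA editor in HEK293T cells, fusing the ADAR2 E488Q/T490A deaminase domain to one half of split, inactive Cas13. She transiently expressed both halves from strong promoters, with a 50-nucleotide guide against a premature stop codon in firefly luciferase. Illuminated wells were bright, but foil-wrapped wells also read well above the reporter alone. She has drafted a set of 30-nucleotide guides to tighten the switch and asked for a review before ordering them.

The detail that stands out is an intact, hyperactive deaminase under a strong promoter. Light controls only its recruitment. In darkness it remains active and can repair the reporter without a guide, presumably at folded regions of the transcript. The guide usually adds little, so her order could leave most of the leak while sacrificing induced editing.

She should first measure reporter alone (R), reporter plus the deaminase-bearing half (A), that mixture plus guide (G), and the complete system in darkness (D) and light (L). Readings need normalizing to a control luciferase on the reporter plasmid, with deaminase expression matched. Roughly, A−R is guide-independent editing, G−A is the guide's contribution, and D−G is dark reassembly.

If (A−R)/(D−R) is large, she should compare wild-type, E488Q and E488Q/T490A domains, keeping the best L/D that still edits enough. The double mutant tends to raise both induced signal and leak. Spacer tiling comes afterward, with 50-nucleotide designs included. Evidence for this ranking is limited to one overexpression reporter setup, so her own controls should decide.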